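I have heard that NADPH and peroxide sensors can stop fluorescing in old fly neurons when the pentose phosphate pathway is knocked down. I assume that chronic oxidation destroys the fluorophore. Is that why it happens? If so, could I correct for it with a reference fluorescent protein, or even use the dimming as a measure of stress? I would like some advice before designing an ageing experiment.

The cause is not known. What has been noticed, anecdotally, is that iNap1 and HyPerRed appear to go completely dark in older knockdown neurons, while controls retain more signal. Long exposure to redox imbalance might disable the sensors. Alternatively, sick neurons might contain less transgenic protein, in which case your reference would dim as well. You therefore cannot read dimming as a measure of oxidation, and no denominator can recover information from a sensor that is at background.

Design the experiment around whether the sensors work, which you can find out without knowing the cause.

Start with a few control, knockdown and sensorless animals at the greatest age you intend to study, and image them under identical conditions. Compare each sensor with the sensorless background. True oxidation should push HyPerRed up and iNap1, excited at 405 nm, down. A drop in both points towards failure.

Then oxidize the tissue and reverse the change. In digitonin-permeabilized larval eye discs, iNap1 responds to 100 µM cumene hydroperoxide followed by 40 µM NADPH, and HyPerRed responds to 600 µM H2O2 followed by 10 mM pyruvate. Use these as your first attempt in adults. Every genotype needs to be visible and responsive at every age in your comparison, since a working control says little about the knockdown.

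Keep additional animals for a late measurement that needs no transgenic reporter. One option is antibody staining for 4-hydroxynonenal (1:100), normalized to N-cadherin (1:10) in the mushroom body calyx. At twenty days it increases with G6Pdh knockdown but not with 6-phosphogluconate dehydrogenase knockdown. Both cause neurodegeneration, so pair it with histology.

If control and knockdown samples clear background and respond, run the full ageing series. If they do not, record the dark or unresponsive samples as unmeasurable, bring the imaging forward, and assess old animals in fixed tissue.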